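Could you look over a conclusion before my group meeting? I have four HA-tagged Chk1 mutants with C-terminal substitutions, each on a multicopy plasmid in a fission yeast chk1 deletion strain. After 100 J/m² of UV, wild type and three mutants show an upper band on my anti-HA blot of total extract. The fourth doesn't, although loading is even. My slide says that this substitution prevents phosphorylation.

Reading phosphorylation from the upper band can give false negatives, even when wild type shifts. Little multicopy Chk1 shifts anyway, and your substitution could leave too little to see.

Before claiming a loss, immunoprecipitate with anti-HA from 10 mg of untreated and irradiated extract each, then blot separately for phospho-S345 and HA. Include wild type, S345A and empty vector. Even a weak phospho-specific band counts if UV reproducibly induces it. If none appears, write "no detectable S345 phosphorylation," provided recovery matches wild type, wild type responds, and both negative controls are blank.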